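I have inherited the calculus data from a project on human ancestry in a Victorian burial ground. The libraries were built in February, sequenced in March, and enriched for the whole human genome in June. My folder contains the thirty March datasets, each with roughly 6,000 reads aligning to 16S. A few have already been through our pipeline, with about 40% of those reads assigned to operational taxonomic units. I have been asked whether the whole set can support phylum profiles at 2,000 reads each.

What I need is the number of assigned reads, so the question is whether I can carry that 40% across to the remaining files. I would hesitate if I were applying a shotgun rate to reads produced after whole human genome capture. That treatment can cut assignment in calculus by around half while leaving the share of 16S matches looking normal.

My files date from March, though, and enrichment happened in June. These are ordinary shotgun reads, as are the ones that supplied the rate. Nothing done to the libraries afterward can affect them.

I can therefore use the plain estimate of 6,000 × 0.4 = 2,400 assigned reads per library. A depth of 2,000 looks feasible, although a few weaker samples could miss it through normal differences in preservation.

I will reply that the plan is reasonable and run the remaining files with the same settings. Then I will check each assigned count, flag any below 2,000, rarefy the rest to that depth, and tabulate the phyla.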